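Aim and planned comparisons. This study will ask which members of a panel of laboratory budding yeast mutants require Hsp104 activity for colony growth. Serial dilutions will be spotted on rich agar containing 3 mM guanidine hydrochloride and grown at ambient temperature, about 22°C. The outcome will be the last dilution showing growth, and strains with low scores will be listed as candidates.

Incubation. The temperature will be amended to 30°C before any data are collected. At about 22°C, 3 mM guanidine inhibits colony growth of wild-type laboratory yeast on rich agar, sometimes completely. Low scores under the original conditions could therefore put healthy strains on the candidate list. At 30°C the same dose leaves wild-type growth nearly normal, and nothing in the aim requires cooler plates.

Controls. Each culture will be spotted on YPD with and without the drug, added from a stock in water. Every plate will carry the wild-type parent, and all plates will be incubated together.

Scoring. For each strain, the growth loss will be the number of dilution steps that grow without the drug minus the number that grow with it. This keeps a mutant that is simply sickly from being counted as drug-sensitive. The parent's loss is expected to be close to zero.

Decision rule. Mutants that consistently lose more steps than the parent at 30°C will be classed as guanidine-sensitive and advanced to an HSP104 deletion test of dependence.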